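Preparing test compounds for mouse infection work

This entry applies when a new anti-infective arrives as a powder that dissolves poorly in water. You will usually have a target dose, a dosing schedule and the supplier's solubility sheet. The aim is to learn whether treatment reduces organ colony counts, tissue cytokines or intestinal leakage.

1. Begin without DMSO or PEG, since inactivity matters more than easy dissolution. Ordinary PEG400 strengths inhibit Pseudomonas aeruginosa, and 5% DMSO/40% PEG400 can reduce organ counts and inflammation wherever the infection lies relative to the injection. Matched controls cannot reveal benefit that the vehicle has masked.
2. Divide dose (mg/kg) by volume (mL/kg) to obtain the required mg/mL.
3. Stir the powder into 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin. Check pH and tonicity, sterile-filter once clear, and assay content and stability to confirm the delivered dose.
4. Failing that, use a cellulose-based suspension or corn oil. Never give these intravenously, as they can block vessels.
5. Record growth curves with each excipient, the whole vehicle and medium alone at equal nutrient levels, because even slowing can hide an antivirulence effect.
6. Test vehicle against equal-volume saline in infected animals under the planned regimen, since healthy animals cannot show masking. Animal evidence is limited and the substitutes are unproven, so require a shift well below the expected drug effect.
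7. Retain both controls, so that vehicle effects stay visible.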